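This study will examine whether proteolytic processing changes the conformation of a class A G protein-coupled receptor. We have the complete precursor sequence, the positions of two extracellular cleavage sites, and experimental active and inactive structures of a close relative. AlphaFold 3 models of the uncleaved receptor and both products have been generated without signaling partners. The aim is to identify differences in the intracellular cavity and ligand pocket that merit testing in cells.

The primary comparison will use new predictions made without the C-terminal tail. AlphaFold 3 can insert this tail into the effector cavity and bias the helices toward opening. Low confidence does not prevent this, and deleting coordinates afterward does not reverse it.

1. We will display the existing models in full, count tail insertions, and compare cavity widths with and without insertion, because the effect's frequency and size are not established.

2. We will end the input just after helix 8, guided by the reference structures and declining pLDDT. We will verify that this helix folds and that a neighboring boundary gives similar results.

3. All forms will share that boundary. The uncleaved form will lack its signal peptide, and each product will start at its cleavage site. N-terminal entry into the ligand pocket will be recorded for all three.

4. Each form will be run separately with 20 seeds and five models per seed, alongside a matching version that retains the tail.

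5. We will measure Cα distances from 3.50 to 6.36 and from 5.58 to 8.47, plus two spanning the ligand pocket. Each pair will be shown as a two-dimensional histogram with the active and inactive references marked.

6. We will compare each truncated ensemble with its tailed counterpart. Lost opening will implicate the tail, whereas persistent opening may reflect N-terminal docking or training bias.

7. We will then compare the truncated forms with one another and test their differences by mutagenesis or recruitment assays. Model frequencies will not be reported as equilibrium populations.

Truncation could remove real regulation if this receptor naturally binds its own tail. Any follow-up on phosphorylation-dependent arrestin binding will retain the receptor's tail and omit arrestin's autoinhibitory C-terminus, which can block the tail's binding site. Interface PAE and ipTM will be treated as suggestive only.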